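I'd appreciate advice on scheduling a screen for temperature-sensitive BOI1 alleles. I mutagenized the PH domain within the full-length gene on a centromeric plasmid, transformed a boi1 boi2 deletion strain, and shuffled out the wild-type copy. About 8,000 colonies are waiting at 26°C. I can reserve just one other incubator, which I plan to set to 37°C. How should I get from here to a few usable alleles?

Set that incubator to 35°C, and verify it with a thermometer. Full-length Boi1 with mutations near the lipid pocket can fail at 35°C yet support growth at 37°C, possibly because hotter cells contain more PI(4,5)P2. Screening at 37°C alone could send useful alleles into the waste before you ever retest them.

1. Replicate to 26°C and 35°C, and after two days pick colonies that grow only when cool. Add a 37°C replica if space opens up.
2. Spot the picks at 26, 30, 35, and 37°C, in successive runs if necessary, always including wild type.
3. Repeat any rebound at 37°C, report each temperature separately, and use each allele where its growth is poorest.
4. Redo the series if you integrate an allele or trim it to the PH domain, since its behavior may change.
5. To explore a rebound, compare Mss4 overexpression, which raises PI(4,5)P2, with empty vector at 35°C. Rescue is suggestive only.

This advice rests on a few alleles in one background, so step 2 is your check that it applies to yours.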